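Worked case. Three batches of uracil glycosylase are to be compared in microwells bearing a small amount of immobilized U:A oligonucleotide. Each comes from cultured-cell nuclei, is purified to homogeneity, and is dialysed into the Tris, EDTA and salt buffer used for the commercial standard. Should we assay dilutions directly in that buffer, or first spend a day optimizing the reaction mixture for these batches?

Cell-derived samples are being read against a clean standard, an arrangement that underestimates activity whenever accompanying material impedes the reaction. Crude nuclear extract does this on such plates. Unless competitor DNA is included, cleavage is weak and decreases above roughly 0.5 µg per well, probably because other proteins shield the oligonucleotide.

That interference requires the rest of the extract to be present. These batches are homogeneous enzyme in the standard's own buffer, and purified glycosylase needs no competitor.

Take the direct route. Dilute each batch in the ordinary buffer, run the standards alongside, and convert retained signal to activity using readings away from the curve's plateau.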